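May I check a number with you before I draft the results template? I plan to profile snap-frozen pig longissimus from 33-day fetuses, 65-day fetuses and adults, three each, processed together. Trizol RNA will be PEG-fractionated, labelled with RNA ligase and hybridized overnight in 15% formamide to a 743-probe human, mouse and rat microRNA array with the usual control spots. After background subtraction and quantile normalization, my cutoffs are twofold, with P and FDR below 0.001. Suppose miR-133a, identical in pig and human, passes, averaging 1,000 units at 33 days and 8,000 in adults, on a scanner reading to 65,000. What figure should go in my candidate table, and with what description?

The first thing I notice is that miR-133a has a close relative, miR-133b, which differs essentially by one base at the 3′ end. An overnight hybridization in 15% formamide won't reliably separate them, since a terminal mismatch barely weakens the duplex, so your spot will probably collect both. Would that change the entry? It would if you were claiming that one isoform rose independently of the other. But both are muscle microRNAs with largely shared targets, and you are nominating candidates, so it only calls for a short annotation.

As for the number, 8,000 divided by 1,000 is eight, or three on a log2 scale. The adult signal is only about an eighth of the scanner's ceiling, so saturation shouldn't be flattening it. The pig sequence matches the human one, so there is no species mismatch, and the samples were processed together. The direction also makes sense, because miR-133 accumulates as muscle differentiates and matures.

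I would enter 8.0-fold, with this description: "miR-133a, upregulated in adult longissimus relative to 33-day fetal longissimus; ratio of mean normalized array signals 8.0 (log2 ratio 3.0); three animals per stage; P and FDR below 0.001." Add a footnote that the probe is also expected to detect miR-133b. Head the column "fold change in normalized signal", and give the 65-day comparisons their own columns. On those numbers, it belongs in your candidate table.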